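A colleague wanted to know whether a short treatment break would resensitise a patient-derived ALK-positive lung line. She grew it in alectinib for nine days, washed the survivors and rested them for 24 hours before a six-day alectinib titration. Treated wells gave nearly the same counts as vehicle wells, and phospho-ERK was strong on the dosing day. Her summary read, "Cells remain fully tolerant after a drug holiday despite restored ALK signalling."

**Review:** The summary assumes that ALK switched back on, which was never measured. Suppression by alectinib can outlast a day in clean medium, and EGFR/HER3 can restore phospho-ERK while ALK remains silent. She may have compared inhibited cells with other inhibited cells. That would flatten the curve even after growth-rate correction, although the size of the bias is unknown.

The priority is to blot phosphorylated and total ALK in vehicle wells at dosing and readout. Since recovery timing is poorly mapped, she should also sample days 0, 1, 3, 7 and 15 after an identical wash. To estimate recovery, she should subtract the phospho/total ratio of persisters kept on drug from both the washed and parental ratios, then divide the first difference by the second.

She should rechallenge as soon as ALK recovers, because further delay lets tolerance fade. Parental, continuously treated and newly washed cells belong in that comparison, each with time-zero counts.

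Her present data support "little response to alectinib added one day after washout, when ALK may still have been suppressed."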